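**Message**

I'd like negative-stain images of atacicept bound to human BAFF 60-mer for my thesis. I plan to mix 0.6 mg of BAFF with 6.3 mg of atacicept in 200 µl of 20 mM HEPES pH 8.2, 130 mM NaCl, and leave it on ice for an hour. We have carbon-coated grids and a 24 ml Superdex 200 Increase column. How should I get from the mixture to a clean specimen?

**Reply**

Most people would worry about incomplete coating, but your amounts supply about 2.5 receptor dimers per BAFF subunit, which is ample.

Think instead about which fraction you keep when cleaning up. A step aimed at contaminants also removes any target that shares their behaviour. Milk analysts face this when washing fat off amine-coated magnetic particles with acetone: the fluorinated pollutants they want can leave too, probably because they are held partly by hydrophobic attraction.

For you, the customary cold spin would be that wash. Its supernatant would give you grids of free receptor, and the heavy pellet might persuade you that the complex was hopelessly crosslinked.

In fact, this complex precipitates almost completely on ice and redissolves at room temperature, though the reason isn't known. Try warming a little first. If it clears, spin the rest briefly at 4°C and keep the pellet, checking the supernatant for BAFF. Dissolve the pellet in your buffer at room temperature, and run the column at 0.6 ml/min with everything at that temperature. Keep the early peak off ice, dilute it to about 20 µg/ml, and stain with 2% uranyl formate.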